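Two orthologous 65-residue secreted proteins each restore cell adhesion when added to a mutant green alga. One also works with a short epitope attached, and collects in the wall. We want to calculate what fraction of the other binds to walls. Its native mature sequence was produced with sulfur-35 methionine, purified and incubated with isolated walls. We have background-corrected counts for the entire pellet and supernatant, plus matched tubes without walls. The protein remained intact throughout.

Radioactive counts are proportional to the amount of labelled protein, and isotope substitution adds no residues. An appended epitope could disable one ortholog while sparing the other, and would require its own activity test. This protein has its native sequence, so the usual partition calculation applies.

With equal counting efficiency, pellet counts are P = kB and supernatant counts are S = kU, where B and U are pelleted and free amounts and k is counts per unit protein. Thus B/(B + U) = P/(P + S). Subtract the same ratio from tubes without walls to estimate the fraction bound.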